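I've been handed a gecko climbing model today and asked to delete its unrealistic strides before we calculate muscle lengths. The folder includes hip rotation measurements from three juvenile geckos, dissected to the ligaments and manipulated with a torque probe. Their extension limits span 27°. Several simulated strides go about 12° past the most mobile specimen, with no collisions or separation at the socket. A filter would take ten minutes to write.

That filter could delete real climbing. Even with unbiased measurements, another gecko exceeds the maximum of n others with probability 1/(n + 1), here one in four. Gentle probing could also have understated every limit, so I'll inspect the stopping torques. With specimens 27° apart, I can't reject a stride for 12° alone. I'll flag those strides and calculate muscle lengths under both measured and broader limits. I don't know how far living geckos exceed dissected ranges, so I'll seek X-ray recordings of complete climbing strides to judge them against.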